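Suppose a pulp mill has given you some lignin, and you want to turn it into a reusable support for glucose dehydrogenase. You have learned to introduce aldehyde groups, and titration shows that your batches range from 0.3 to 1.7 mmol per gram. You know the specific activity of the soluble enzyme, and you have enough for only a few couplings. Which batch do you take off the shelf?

Most of you would choose 0.3, since fewer bonds should mean less distortion. On lignin, that can cost you most of the activity you could have recovered, probably because the uncovered hydrophobic backbone inactivates protein. Begin near 1.5 mmol per gram, or apply a hydrophilic coat. Quench one portion with borohydride before adding enzyme. If it still captures protein, you have background adsorption. Judge your batches by activity per gram of washed solid, because all may bind almost everything. The evidence is slim, so run a sparse batch alongside at equal loading.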